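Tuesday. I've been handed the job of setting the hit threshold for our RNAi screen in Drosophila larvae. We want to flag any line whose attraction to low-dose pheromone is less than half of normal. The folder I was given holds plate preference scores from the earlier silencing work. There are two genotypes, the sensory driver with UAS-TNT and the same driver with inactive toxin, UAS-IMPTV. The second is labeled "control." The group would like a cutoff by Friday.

The cutoff depends entirely on what I call normal, and both genotypes in this folder express a toxin protein. IMPTV can't cleave synaptobrevin, but it can still pull attraction partway toward the silenced level. If it did so here, halving that score would set the bar too low, and we would miss real hits.

I need larvae that express neither form. I'll cross UAS-TNT to the driver's empty landing site, match backgrounds, and run the offspring (B) together with fresh IMPTV (I) and TNT (T) larvae at the screening dose. I'll add driver-only larvae to check for GAL4 effects.

Each plate gives one score, (time on pheromone − time on control)/total time. I'll put Tukey intervals on B − I, I − T and B − T, and set the cutoff at B/2.

Could I just scale up the old scores? No, there is no general factor, and sometimes IMPTV does no harm. Only a small B − I with a narrow interval would show that here. On Friday I'll explain that I/2 is provisional and may be too low.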